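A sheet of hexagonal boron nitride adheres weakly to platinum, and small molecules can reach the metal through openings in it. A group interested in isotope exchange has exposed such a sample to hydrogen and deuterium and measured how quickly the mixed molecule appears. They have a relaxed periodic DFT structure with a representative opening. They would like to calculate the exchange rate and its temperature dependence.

Each computed energy depends on the sheet's lateral offset, s. If distant anchoring holds the sheet at its starting offset s₀, the barrier is E‡(s₀) − Eᵢ(s₀), where i denotes the initial state. If the sheet slides, each state adopts its own offset, giving E‡(s‡) − Eᵢ(sᵢ). Sliding can stabilize either state more, so neither barrier is necessarily higher. Differences can approach 0.7 eV, although evidence across film materials is thin.

Because the real offset is unknown, we must evaluate both expressions. Run one nudged elastic band series with x and y fixed for all film atoms, and another with the film fully free. Leave z free in both, since freezing it would prevent lifting over adsorbates. Relax the adsorbates and upper metal layers too.

The measured signal arises from entry, dissociation, recombination and escape in succession. Each series therefore needs paths through the opening, whose barriers endpoint energies miss. Convert free energy barriers with k = (k_BT/h) exp(−ΔG‡/k_BT), including site area and pressure factors, and solve each network separately. Matching exchange rates show that sliding matters little here. Differing rates define the range to report.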